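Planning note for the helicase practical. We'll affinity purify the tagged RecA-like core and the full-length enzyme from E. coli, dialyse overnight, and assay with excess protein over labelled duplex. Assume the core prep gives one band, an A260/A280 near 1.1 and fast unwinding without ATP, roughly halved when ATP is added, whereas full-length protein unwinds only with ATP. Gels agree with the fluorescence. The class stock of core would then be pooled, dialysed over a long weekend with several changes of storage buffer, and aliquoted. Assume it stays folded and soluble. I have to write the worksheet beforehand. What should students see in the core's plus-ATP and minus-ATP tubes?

The easy prediction is that the class will repeat the pilot, but that assumes unwinding without added ATP belongs to the protein itself. An A260/A280 of 1.1 makes me doubt that, since clean protein is nearer 0.6. Something absorbing at 260 nm has come along, and a single protein band would not reveal it.

A nuclease could mimic unwinding in fluorescence, but gels showing intact separated strands argue against that. Passive melting by excess protein is possible, though it leaves the absorbance unexplained. Bacterial nucleic acid would explain the ratio and might survive dialysis, but it would more often occupy the binding site and inhibit than drive fast unwinding.

Bound nucleotide interests me more. Roughly one adenine nucleotide per core could give this ratio, depending on the aromatic content. With protein in excess, a single round of action by preloaded enzyme could open all the duplex, so the minus-ATP tube may never have been free of ATP. The full-length enzyme could simply release its nucleotide more readily during purification. The halving by added ATP is the awkward observation. It could reflect magnesium chelation or cycling into less productive ADP-bound states, but it also fits ATP weakening passive strand binding, so it does not settle things.

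The class stock then gets a treatment that the pilot never had. A slowly released nucleotide could survive one night yet be hydrolysed or washed away over several days and buffer changes, while the protein stays perfectly folded.

I therefore expect little or no unwinding in the minus-ATP tube and unwinding in the plus-ATP tube, probably slower than the pilot's fastest reaction. I put this only somewhat above even odds, because retained nucleic acid or passive melting could preserve the old pattern. I would draft the worksheet for ATP dependence, then run both tubes on one finished aliquot before printing, and check whether its absorbance ratio has fallen towards 0.6.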